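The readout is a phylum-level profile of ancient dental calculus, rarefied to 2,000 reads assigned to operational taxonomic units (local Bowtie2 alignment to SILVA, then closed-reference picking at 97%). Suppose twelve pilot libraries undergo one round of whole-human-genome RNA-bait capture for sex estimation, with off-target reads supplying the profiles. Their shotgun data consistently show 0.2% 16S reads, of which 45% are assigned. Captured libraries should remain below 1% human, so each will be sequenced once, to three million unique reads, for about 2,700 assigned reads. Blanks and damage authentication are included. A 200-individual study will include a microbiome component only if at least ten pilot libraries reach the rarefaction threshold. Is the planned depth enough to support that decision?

Your arithmetic holds for shotgun libraries: three million reads at 0.2% and 45% gives 2,700 assigned reads. Counting noise is only about 50 reads, duplicates are already excluded, and losing under 1% to human sequence is negligible. Blanks and damage authentication address contamination. However, a 26% fall in yield would put you below threshold, which would happen if the 16S fraction dropped to about 0.15% or assignment to 33%.

That makes it important whether shotgun rates survive capture. A low human fraction does not show that they do, because the other 99% has also passed through hybridisation, washing and reamplification, which can select by length, base composition and partial similarity to the baits. Whole-genome baits include ribosomal and repetitive sequences. These could pull down conserved bacterial 16S fragments, possibly raising your yield, but also fragments with only a short rRNA-like stretch. Permissive local alignment can count the latter as 16S even though they then fail assignment at 97%. Thus even a healthy 16S percentage after capture would not guarantee enough assigned reads.

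The net effect is unmeasured, and your margin is too narrow to dismiss it. Consistency among the shotgun libraries offers little protection, since all twelve will receive the same treatment and could shift together. Just three falling short would cancel the microbiome component, when a little more sequencing might have rescued them.

I would therefore not rely on a single run of three million reads for this decision. Sequence to that depth as a first pass, measure assigned reads per million in each captured library, and top up any that fall short while they still yield new unique molecules. Apply the ten-of-twelve rule after that, and use the measured yield to budget the 200-individual study.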